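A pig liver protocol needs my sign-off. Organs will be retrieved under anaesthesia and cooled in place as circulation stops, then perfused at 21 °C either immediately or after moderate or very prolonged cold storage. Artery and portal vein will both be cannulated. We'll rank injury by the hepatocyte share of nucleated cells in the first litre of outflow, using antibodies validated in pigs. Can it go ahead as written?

Antibody cross-reactivity would be most people's question, but this panel is already validated for the species. What bothers me is relying on the leading edge of a washout to report the full range of damage. Extreme injury may leave fewer whole cells ready to emerge straight away, and so pass for mild injury.

Our first litre corresponds to the first effluent of rat livers, where the hepatocyte share reads about eightfold lower after severe cold ischemia than after moderate. Lysis and slow detachment are only candidate explanations. For pigs this is a suspicion, but if it holds, we'd favour our longest storage.

I want a pilot first. In rats, the worst livers release intact hepatocytes later, and perfusate accumulated over three hours ranks the groups properly. I'll request three fractions from fresh, moderately injured and severely injured pig livers: the initial outflow, the mixed perfusate after three hours of recirculation, and a final flush, with volumes scaled and pressure limits fixed. The recirculated fraction will be our provisional choice, adopted if it orders all three groups correctly and its hepatocyte share rises with aspartate aminotransferase.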